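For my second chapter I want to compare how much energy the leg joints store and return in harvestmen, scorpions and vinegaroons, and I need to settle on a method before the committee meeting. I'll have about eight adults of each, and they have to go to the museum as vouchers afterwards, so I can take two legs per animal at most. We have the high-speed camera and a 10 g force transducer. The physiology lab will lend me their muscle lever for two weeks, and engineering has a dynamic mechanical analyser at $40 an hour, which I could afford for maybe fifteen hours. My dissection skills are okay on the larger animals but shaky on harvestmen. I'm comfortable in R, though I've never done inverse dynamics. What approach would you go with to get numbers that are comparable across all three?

I'd use the muscle lever to record passive torque-angle loops from isolated joints in all three groups. The area under the loading curve is the work put in, the area under the unloading curve is the energy returned, and returned divided by input is resilience. This needs little dissection and no inverse dynamics.

- Use the same walking leg throughout, such as leg IV, and homologous joints, noting which lack extensors. Remove each leg just before testing and keep the second in reserve.
- Glue the proximal segment down, align the hinge with the lever's axis, and couple the distal segment close to the joint so slender segments don't bend. Verify angles on camera.
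- Keep joints moist at one temperature, with the leg open to saline so trapped pressure can't masquerade as a spring. If you want the hydraulic contribution, especially in vinegaroons, add runs at controlled pressures.
- Cycle through the range seen in walking videos. I'd start with five conditioning and five recorded cycles at 0.1 Hz, 1 Hz and stride frequency, then repeat the first setting to check for deterioration. Subtract an empty-rig run.
- Report resilience and energy returned, both absolute and per body mass, and also compare over a common angular excursion. In R, use a mixed model with animal as a random effect.

The main risk is that harvestman forces fall below the lever's resolution. Check its noise floor and pilot a non-voucher harvestman before the committee meets, and build your mounts before the loan starts.

If the signal is too small, use a calibrated glass fibre as a cantilever and film its deflection, cross-checking both rigs on one larger joint. Your 10 g transducer on a micromanipulator is a good fallback for slow loops on the larger animals. I'd pay for the analyser only if you want material properties of excised membrane, since whole joints are awkward to mount in it.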